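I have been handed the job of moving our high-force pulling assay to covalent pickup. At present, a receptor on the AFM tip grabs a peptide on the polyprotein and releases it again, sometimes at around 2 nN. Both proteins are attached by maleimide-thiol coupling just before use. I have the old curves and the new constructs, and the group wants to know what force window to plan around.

My first thought is that covalent must be at least as strong. But what had the anchors been through in those old curves? The tip anchors survived pull after pull, and stretching encourages the succinimide ring to hydrolyze into a stronger linkage. Our top forces probably depended on that. Each covalent tether gets one pull, with its rings still closed.

So I will tell the group to expect a ceiling under 2 nN, with no need for stiffer levers. I cannot say how far under without a pilot, and the mechanism is only an inference.

I need to map the links on both sides, since one fresh adduct is enough to limit everything. Then I will pull the same construct with and without mildly alkaline pretreatment of both anchors, checking that it still folds. Using single tethers with the right fingerprint, I will compare medians and upper percentiles at matched loading rates. An increase would implicate the closed rings.

Meanwhile, projects needing our highest forces should keep the reversible handle.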